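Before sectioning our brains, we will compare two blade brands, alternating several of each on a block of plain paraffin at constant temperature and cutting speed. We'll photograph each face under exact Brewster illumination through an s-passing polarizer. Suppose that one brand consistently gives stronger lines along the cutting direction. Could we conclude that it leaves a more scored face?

One might blame wax softening during the session, but you are holding the temperature steady and alternating brands.

Stripes in a directly reflected image can mislead when there is a fainter signal of interest for the reflection to overpower. That is probably why brain blocks lit this way show knife lines and little anatomy, and why their lamp is offset slightly, though never so far that deep tissue appears.

Your block contains no tissue, so there is no anatomy to hide. The reflection reports the wax finish, which is exactly what you are comparing. Yes, you could conclude that this brand scores the wax more under those cutting conditions. Use the exact Brewster setting for both.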